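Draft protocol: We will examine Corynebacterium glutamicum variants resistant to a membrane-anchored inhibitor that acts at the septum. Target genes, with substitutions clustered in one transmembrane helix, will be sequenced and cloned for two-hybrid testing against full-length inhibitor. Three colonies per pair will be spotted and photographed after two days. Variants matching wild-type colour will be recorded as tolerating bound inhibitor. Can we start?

Comments: The last instruction turns a reporter's failure to change into a mechanism. Signals from whole proteins outside their normal setting can persist even when the proteins no longer meet properly at home. Why is unresolved, though excess protein or secondary contacts could contribute.

In this protocol, colour stands in for arrival at the septum. In one Bacillus pair, resistance substitutions in a target helix can eliminate that arrival with no visible change in full-length signal. Whether your pair does likewise needs checking. If so, "tolerates bound inhibitor" would describe cells that don't recruit it. Add these steps before assigning any mechanism.

1. Install each substitution at the native locus.
2. Image fluorescent inhibitor with an independent division marker, and score the fraction of rings containing it. Verify that the fusion is intact and equally abundant.
3. Use truncations and domain swaps to seek a stable segment that localizes alone, regardless of toxicity.
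4. If one exists, test it by two-hybrid against both target forms, beside full-length inhibitor.
5. Consider tolerance where recruitment persists.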